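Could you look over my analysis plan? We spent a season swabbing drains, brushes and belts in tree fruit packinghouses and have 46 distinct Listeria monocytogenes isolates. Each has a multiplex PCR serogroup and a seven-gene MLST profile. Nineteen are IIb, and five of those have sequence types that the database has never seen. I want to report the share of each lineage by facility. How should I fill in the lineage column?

The usual approach is to enter IIb and IVb as lineage I, and IIa and IIc as lineage II, but the PCR cannot exclude lineages III and IV. Some lineage III strains carry ORF2819, the IIb marker, and lineage III can be common in packinghouses. Your five new types could therefore inflate lineage I.

Start by sorting all 46 profiles. Established sequence types keep their known lineage. A new type sharing six alleles with a member of an established clonal complex normally takes that complex's lineage.

Spend your effort on types that differ from everything known at two or more loci. Put them in a neighbor-joining tree with references from all four lineages, using core-genome MLST allele differences if you have genomes, or the seven concatenated, aligned sequences otherwise. Assign the lineage each clearly clusters with, even against the serogroup, and list the PCR pattern separately. Sequence the genome if support is weak or loci disagree.

Meanwhile, mark those five "lineage unconfirmed (I or III possible)." Novelty alone does not make them lineage III.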